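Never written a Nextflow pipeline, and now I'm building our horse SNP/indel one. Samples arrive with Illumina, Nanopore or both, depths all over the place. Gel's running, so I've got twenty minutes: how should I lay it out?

Build one pipeline with a samplesheet, two alignment branches and a calling step chosen by each sample's data. Give the sheet one row per run, with sample, platform, file paths and Nanopore basecalling model, and carry those details through in a meta map.

Send Illumina through fastp, BWA-MEM2 and duplicate marking, and Nanopore through minimap2, both against the same EquCab3.0 reference. Merge runs by sample and platform, then measure depth with mosdepth and branch on that.

As starting rules, use DeepVariant on Illumina alone when it reaches about 15×, and otherwise Clair3 with the matching model when Nanopore reaches about 20×, treating its indels cautiously. Flag everything else for top-up sequencing or imputation. Samples with both platforms may benefit from a hybrid caller when Illumina is below about 15×, or for SNPs and duplicated regions when Nanopore nears 30×. With adequate Illumina, adding shallow, noisy Nanopore reads can blur good evidence and worsen calls, especially indels. That may not hold for every chemistry and caller, so test hybrid against single-platform calling, and your cutoffs, by downsampling a well-covered horse. Output gVCFs, joint-genotype each caller's samples with GLnexus, and record the route so that you can spot batch effects.

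Keep one tool per process, with pinned containers and resources in nextflow.config. Borrow nf-core modules, and look at nf-core/sarek for the Illumina side.

With your twenty minutes, write the samplesheet and get Nextflow to read it with splitCsv, branch by platform and print the results with view. Afterwards, add one process at a time on a tiny dataset, using -resume so that finished steps aren't repeated.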